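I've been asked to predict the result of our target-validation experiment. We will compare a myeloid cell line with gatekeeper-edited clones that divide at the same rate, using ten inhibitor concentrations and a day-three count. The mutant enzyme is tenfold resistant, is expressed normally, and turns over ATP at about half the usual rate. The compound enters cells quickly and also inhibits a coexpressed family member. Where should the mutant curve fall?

I notice that a part seems to work less well while the whole works as before. That can mean spare capacity, but it can also mean that something else has stepped in, which an endpoint won't reveal. Bacteria missing an acid receptor can swim away from acid perfectly well, and its role emerges only when a second receptor goes too.

The family member could be my second receptor, with our compound supplying the second deletion. If the clones need it more, their curve could overlap the parent's or move left, and we would reject the target unfairly. Such compensation is only a probable explanation from one kinase, but I won't promise a rightward shift.

ATP turnover mixes autophosphorylation with substrate phosphorylation, so I'll measure the latter directly, without drug and per amount of enzyme. I'll also plate a selective inhibitor of the family member, plus another target inhibitor that spares it and that the mutant enzyme resists. If the clones are compensating, they should be unusually sensitive to the first, and not to the second or to an unrelated control drug.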